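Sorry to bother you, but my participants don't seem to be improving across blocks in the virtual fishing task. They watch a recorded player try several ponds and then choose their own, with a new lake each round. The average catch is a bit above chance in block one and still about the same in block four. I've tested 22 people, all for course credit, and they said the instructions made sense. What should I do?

Quite possibly nothing is wrong. With a new lake each round, what people learn about the ponds cannot carry over, so the learning happens within a round. Scores would only rise across blocks if people got better at the strategy, and "pick the pond that looked best" is one they probably arrive with. The more useful question is whether a bit above chance is close to the best anyone could do.

I would pause recruitment for a day and check these in order.

1. Work out the achievable catch. Simulate a random player and one who picks the pond with the best observed average, using the demonstrations your participants saw. If the second only just beats the first, the demonstrations are too uninformative. Spread the ponds further apart, for example with catch probabilities of 0.2, 0.5 and 0.8, and show four or five casts at each.
2. Score choices as well as catches, because catches include luck. Calculate how often each person's first choice was the pond that looked best, and compare that with chance. Also check whether they simply pick the player's last or most visited pond, which would be a finding in itself.
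3. Plot the 22 people individually. Course credit gives no reason to fish well, so the average may mix good learners with people clicking through. Very fast responses and repeated choices of one position give this away. A small performance bonus, a short comprehension quiz and a few very easy rounds usually help, with exclusion rules set before the next batch.

If people favour the best-looking pond and get reasonably near the simulated player, the task works, and you can carry on and report performance as stable across blocks. If your hypothesis requires improvement, give them something that persists between lakes, such as one recorded player who is consistently more informative than another. Try any revision on six to eight people first, and keep these 22 as a separate dataset.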